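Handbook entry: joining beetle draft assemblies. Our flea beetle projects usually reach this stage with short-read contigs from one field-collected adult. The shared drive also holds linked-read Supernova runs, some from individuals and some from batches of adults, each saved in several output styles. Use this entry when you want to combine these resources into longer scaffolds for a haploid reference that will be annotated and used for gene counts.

1. Select one pseudohap2 file from one beetle as your guide. Megabubbles exports, probably more so from batches, can pass alleles into clean contigs as extra loci, falsely duplicating many or most complete BUSCOs.

2. Inspect that file's BUSCO duplication, read depth and length, because allelic copies sometimes remain. Halved coverage and length exceeding the same beetle's k-mer estimate suggest haplotigs.

3. Remove any indicated haplotigs with Purge Haplotigs, then repeat step 2, since purging can be incomplete. Keep duplicates that depth supports.

4. Scaffold, then compare BUSCO results with both inputs to catch added copies.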